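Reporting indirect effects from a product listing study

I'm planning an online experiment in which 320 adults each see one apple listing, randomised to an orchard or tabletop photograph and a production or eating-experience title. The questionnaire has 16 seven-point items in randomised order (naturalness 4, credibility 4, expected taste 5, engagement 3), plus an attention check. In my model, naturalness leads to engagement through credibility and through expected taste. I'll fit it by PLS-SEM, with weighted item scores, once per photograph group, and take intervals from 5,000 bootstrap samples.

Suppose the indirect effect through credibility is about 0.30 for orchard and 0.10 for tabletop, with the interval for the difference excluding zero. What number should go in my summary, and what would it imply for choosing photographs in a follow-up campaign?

Because you fit each group separately, PLS will choose two sets of item weights, so it is fair to ask whether the scores measure the same things. With three to five well-correlated items per scale, though, weights have little leverage. If four items intercorrelate at roughly 0.6, changing from equal weights to 0.35, 0.35, 0.15 and 0.15 gives a score correlating about 0.99 with the original. That might move an indirect effect by a hundredth or two, against your gap of 0.20. Closing it would take items behaving very differently, which is unlikely with identical questions about similar listings and would show in the loadings. The usual compositional invariance check will document this.

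Scores are also standardised within each group, so unequal spreads could affect the comparison. To explain 0.30 against 0.10, the ratio of naturalness spread to engagement spread would have to differ threefold, whereas 10 to 30 percent is a more plausible rough figure. If orchard naturalness ratings bunch near seven, that would tend to shrink the orchard estimate, working against your result.

In your summary, give the difference of 0.20 in standardised indirect effects, with its bootstrap interval and both group estimates. With 160 per group, I would expect an interval of very roughly 0.05 to 0.35. You could write: "The indirect association of naturalness with engagement through credibility was stronger with the orchard photograph (0.30) than with the tabletop photograph (0.10; difference 0.20)." Association is the right word because the mediators were measured rather than assigned.

For the campaign, this suggests that naturalness and credibility cues are more promising alongside the orchard photograph, which is a pairing worth testing. To choose the photograph itself, use the randomised difference in mean engagement from the same data, since a stronger pathway within a group does not tell you which group was more engaged.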